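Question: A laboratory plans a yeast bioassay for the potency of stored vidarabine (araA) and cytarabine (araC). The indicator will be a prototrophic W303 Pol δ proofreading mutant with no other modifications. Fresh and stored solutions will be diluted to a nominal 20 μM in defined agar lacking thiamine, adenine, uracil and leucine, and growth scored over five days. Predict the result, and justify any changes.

Model answer: The assay measures a substance through the action of its metabolite. Any such readout reflects the indicator's ability to make that metabolite as well as the amount of substance supplied. When this ability is very low, good and spoiled samples give the same blank response.

Here the samples are nucleosides, and the metabolites that disturb replication are their triphosphates. Defective proofreading matters only once these have formed. Expect little or no inhibition from either fresh or stored solutions. Their agreement could be mistaken for stability, or sound stock could be discarded as inactive.

For this yeast and medium, the shortfall is known to lie mainly in the first phosphorylation, with uptake already adequate. The indicator should be given human adenosine kinase (ADK), intended for araA, and human deoxycytidine kinase (DCK), intended for araC. One integrated construct carrying both confers sensitivity without a foreign transporter. Keep the medium, confirm both proteins by blotting, and titrate fresh drug above and below 10–20 μM, with the original strain as a negative control. Stored samples should then be read within the sloping part of that standard curve.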